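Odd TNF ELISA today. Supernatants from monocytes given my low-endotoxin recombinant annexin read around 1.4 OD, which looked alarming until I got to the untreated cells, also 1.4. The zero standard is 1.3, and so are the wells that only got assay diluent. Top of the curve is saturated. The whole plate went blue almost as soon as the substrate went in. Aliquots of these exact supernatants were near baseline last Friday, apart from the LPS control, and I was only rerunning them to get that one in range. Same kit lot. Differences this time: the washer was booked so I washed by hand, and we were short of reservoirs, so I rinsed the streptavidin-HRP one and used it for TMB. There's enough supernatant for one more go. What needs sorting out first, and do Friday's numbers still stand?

Sort out the TMB reservoir first. Residual streptavidin-HRP almost certainly contaminated your substrate, since a rinse leaves enough enzyme to turn every well blue, including those with only diluent. Discard today's plate and any TMB that touched that reservoir, including the stock if you poured some back.

Friday's numbers stand, provided that plate's blanks, curve and replicates were acceptable. Today's fault appears without any sample, so it says nothing about your annexin. Only the LPS value is still missing, and for now it is simply above range.

Before spending the last supernatant, check that TMB from the bottle stays colourless in a clean tube. If you still have the suspect reservoir, fresh TMB turning blue in it confirms carryover, though a negative doesn't exclude it. Then run a strip or two of zeros and standards through the whole assay with a new reservoir for each reagent. The zeros should return to Friday's level, typically below about 0.1 to 0.2 OD.

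Hand washing is the next suspect, so book the washer for both runs. If you can't, use five washes of at least 300 µL with 30 second soaks, blotting firmly on clean towel, especially after the HRP step. If the zeros stay high despite clean substrate and good washing, remake the wash buffer and diluent and check the conjugate dilution.

Once the test strip is clean, rerun the LPS supernatant in duplicate at about 1:10, 1:50 and 1:250 against a fresh curve. That takes very little sample and should put at least one dilution in range. Include untreated and annexin samples at Friday's dilution if you want everything on one plate, but they don't need repeating. Keep the remaining supernatant frozen until then, as repeated thawing can lower TNF readings.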